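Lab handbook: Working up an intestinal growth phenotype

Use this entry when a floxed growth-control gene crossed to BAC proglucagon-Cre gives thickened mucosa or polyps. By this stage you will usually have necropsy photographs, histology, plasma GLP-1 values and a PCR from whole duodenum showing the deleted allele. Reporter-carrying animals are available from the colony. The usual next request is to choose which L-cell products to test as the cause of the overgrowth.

These phenotypes arise from gene loss in any cell with a history of Cre activity. For this driver, that includes hormone-negative villus mesenchyme, where losing the tumour suppressor Lkb1 can apparently drive polyps. Establish the responsible compartment before choosing L-cell products.

1. Take permanent-reporter knockouts and Cre-positive controls at the adult age when the phenotype is assessed. Stromal labelling emerges during the first few weeks of life, so newborns give false reassurance.

2. Stain for GLP-1, vimentin and α-smooth muscle actin. The stromal cells vary in which mesenchymal marker they show. S100A4 is no substitute, and chromogranin A, HuC/D and CD45 would leave them unidentified.

3. Give the lamina propria its own full count alongside the epithelium. This matters most, because an epithelial survey excludes the competing explanation. Include proximal duodenum and many villi, since the spindle cells and lacteal-like strands are patchy.

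4. Assign identity from location, shape and hormone content together, because some true L cells contain vimentin. Resolve overlaps with confocal stacks.

5. For each animal and region, divide the number of labelled GLP-1 cells by all GLP-1 cells for coverage, and by all labelled cells, including stroma, for specificity. Record the fraction of villi with labelled cores. There is no dependable reference value for the stromal share.

6. Compare genotypes and examine the lesions themselves, since deletion may expand the labelled stroma.

7. Test separated epithelial and stromal fractions for target expression in controls and allele recombination in knockouts. A whole-duodenum band cannot locate the deletion.

8. If both compartments express the gene, reproduce the phenotype with an epithelium-restricted driver before pursuing L-cell mediators.

When writing up, leave the cells' origin open, because epithelial-mesenchymal transition and transient Cre expression in mesenchymal precursors could look alike. Functional evidence covers only a tumour suppressor. Short-promoter, knock-in and adult-induced drivers each need separate mapping.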